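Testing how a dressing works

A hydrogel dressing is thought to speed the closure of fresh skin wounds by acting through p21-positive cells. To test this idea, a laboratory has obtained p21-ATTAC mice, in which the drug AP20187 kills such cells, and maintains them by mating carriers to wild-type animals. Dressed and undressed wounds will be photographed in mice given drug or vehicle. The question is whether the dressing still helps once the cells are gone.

The usual approach, dosing any carrier once senescence has had days to develop, risks killing too few cells too late. One transgene copy probably supplies insufficient caspase, and wound edges make p21 from stored mRNA as early as 90 minutes after injury. Intercross the carriers and select homozygotes by genomic qPCR. Give 2 mg/kg AP20187 just before wounding, count dermal cells containing p21 protein at 24 hours, and compare closure over days 1–3. Findings vary among laboratories, so verify depletion before drawing conclusions about the dressing.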